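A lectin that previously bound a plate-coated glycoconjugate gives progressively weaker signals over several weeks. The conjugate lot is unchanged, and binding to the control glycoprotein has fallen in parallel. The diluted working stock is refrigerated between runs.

The lectin is most likely deteriorating in the refrigerated working stock. Dilute protein adsorbs to the tube, loses activity and can grow microbes, and the parallel fall on the control points away from the conjugate. Make a fresh dilution from a frozen aliquot or new vial, and titrate it beside the old stock on both coatings. If the fresh one restores the signal, discard the old one.

If both are weak, suspect the detection reagents next, especially an HRP conjugate stored diluted. Repeat with fresh conjugate and substrate, keeping azide out of that step. Also remake the binding buffer, and if the lectin needs metals, use Tris-buffered saline with 1 mM calcium chloride, plus 0.1 to 1 mM manganese chloride for legume lectins such as ConA. If you have been using a stored batch of coated plates, include freshly coated wells. Should all of that fail, the master stock has probably declined too and needs replacing.

From now on, keep single-use aliquots at about 1 mg/ml in low-binding tubes at minus 80 °C, unless the supplier advises against freezing, and dilute on the day into buffer with 0.5 to 1% protease-free BSA. Track the control signal at a fixed development time to catch drift early, and repeat any weak or negative results from the affected weeks.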